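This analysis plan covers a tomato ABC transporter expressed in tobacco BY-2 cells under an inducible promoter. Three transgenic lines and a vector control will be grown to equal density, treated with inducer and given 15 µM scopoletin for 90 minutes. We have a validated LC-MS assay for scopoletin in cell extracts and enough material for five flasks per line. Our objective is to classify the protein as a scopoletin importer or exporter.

The primary outcome will be the proportion retained, C/(C + M), where C and M are moles of scopoletin plus its glycosides in cells and medium. BY-2 cells glycosylate coumarins quickly, so an exporter could lower total content while elevating free scopoletin, falsely suggesting uptake.

We will locate glycoside peaks by comparing fed and unfed controls, calibrate them against scopolin, and check each flask's recovery. Retention below the control, with more in the medium, will be classified as net export, and the reverse as net import. Intracellular free scopoletin alone will not determine classification.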